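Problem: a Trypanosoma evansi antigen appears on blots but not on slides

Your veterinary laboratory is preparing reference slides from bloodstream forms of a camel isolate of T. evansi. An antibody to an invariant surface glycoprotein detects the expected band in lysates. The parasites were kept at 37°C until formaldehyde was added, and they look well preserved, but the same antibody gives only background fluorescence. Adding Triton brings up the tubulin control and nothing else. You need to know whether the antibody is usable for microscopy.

Likely cause: Warm fixation may have sealed the antigen beneath the variant surface glycoprotein (VSG) coat. In the closely related T. brucei, fixing at 37°C can abolish staining of such proteins, apparently by linking mobile VSG molecules together above them. Detergent dissolves lipids without breaking those links. Tubulin and VSG stain regardless, so neither warns you of the fault.

Remedy: Start again with live parasites, and get them cold before any fixative touches them. Cooling only to room temperature may still cost you signal.

1. Set the centrifuge to 4°C. Chill 6% paraformaldehyde and wash buffer on ice. Use PBS at pH 7.5 with 10 mM glucose and 40 mM sucrose, since energy-starved cells can lose their coat.
2. Tip five volumes of ice-cold buffer straight into the warm suspension.
3. Centrifuge cold and remove the liquid. Add another cold wash if serum is present.
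4. Gently take up the pellet in ice-cold buffer and mix 1:1 with the chilled fixative. Leave it in this 3% solution for 10 minutes at 0°C.
5. Rinse twice, ideally cold, and let the parasites adhere to poly-lysine.
6. At room temperature, block for an hour with 5% BSA containing 0.1 M methylamine, then apply the antibodies.

Verification: This remedy is extrapolated from qualitative observations of two T. brucei proteins, so test it on your isolate. Prepare slides fixed at 0°C and at 37°C, each with and without 0.1% Triton, and photograph them without changing the settings. If cold fixation alone restores staining, the epitope is probably external and shielded. An internal epitope should need Triton at both temperatures, and an exposed one should stain throughout. T. brucei stained for ISG-70 provides a shielded control.

Check specificity against a null mutant if one exists, and use a fluorescent fusion where feasible to exclude movement during chilling. Confirm surface exposure with a non-penetrating label before reporting it.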